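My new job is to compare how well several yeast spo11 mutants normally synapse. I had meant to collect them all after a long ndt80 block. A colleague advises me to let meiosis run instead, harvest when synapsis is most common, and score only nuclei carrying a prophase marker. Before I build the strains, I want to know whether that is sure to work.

My original plan could mislead me. After 48 hours of arrest at 18°C in BR1919-8B, some severe hypomorphs that rarely synapse have synaptonemal complex in nearly every prophase nucleus. Others, going by practical experience, barely improve, which can warp the gaps between them.

Will the advice remove that artificial rescue? Yes, because there is no arrest. Will it guarantee the right ranking? No, since staging is rough and its accuracy hasn't been compared with arrest's. I'll grow isogenic NDT80 diploids at one temperature, harvest near peak synapsis, and score Zip1 in at least 100 Red1-positive nuclei apiece.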